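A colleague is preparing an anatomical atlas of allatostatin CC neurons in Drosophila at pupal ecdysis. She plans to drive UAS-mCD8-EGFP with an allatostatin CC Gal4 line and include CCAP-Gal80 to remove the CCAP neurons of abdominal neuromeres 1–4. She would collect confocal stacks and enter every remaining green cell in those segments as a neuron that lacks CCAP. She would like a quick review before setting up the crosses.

The weak point is the assumption that any cell still green with CCAP-Gal80 must lack CCAP. That assumption fails in a closely related setting. In wandering third-instar larvae, CCAP-Gal80 leaves some MIP-Gal4-driven EGFP in the CCAP neurons of abdominal neuromeres 1–4, whereas Burs-Gal80 and Pburs-Gal80 each suppress it. These are the same cells she wants to remove, since they express CCAP, allatostatin CC, MIP and bursicon together. If they kept their label in her animals, the atlas would list them as a different cell type.

Her driver and stage both differ from the larval case, and the bursicon lines haven't been shown to outperform CCAP-Gal80 under her conditions. They are still the right place to begin. They do function at pupal ecdysis, where either one restores normal timing when CCAP-Gal4 drives Kir2.1.

I recommend the following revisions.

1. Combine her driver and reporter with Burs-Gal80 or Pburs-Gal80 in place of CCAP-Gal80.
2. Prepare a matching genotype without Gal80, to show the full pattern and confirm that her driver labels these cells.
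3. Dissect both at pupal ecdysis, because a clean larval cord can't vouch for a pupal atlas.
4. Co-stain with anti-EGFP and anti-MIP. This pair works in larvae, so she should use the control to confirm that it picks out the cells in pupae too.
5. Require the excluded neurons to be positive for MIP and negative for EGFP in each of the four neuromeres, with EGFP retained in the cells she wants to map.
6. If the atlas grows to include neuromeres 8–9, inspect those separately, as their CCAP/MIP neurons have no bursicon. Should they be labeled and need removing, adding CCAP-Gal80 to the bursicon line is an unproven but sensible first attempt.

She should set up the bursicon Gal80 cross now and start entering cells once the pupal staining meets that standard.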